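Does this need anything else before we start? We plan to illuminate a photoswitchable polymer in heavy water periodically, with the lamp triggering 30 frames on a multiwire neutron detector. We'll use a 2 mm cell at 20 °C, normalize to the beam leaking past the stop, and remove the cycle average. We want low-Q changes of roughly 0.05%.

Yes, because your stimulus and acquisition share a trigger. Removing an average eliminates steady background, but leaves any instrumental variation that follows the trigger. Here a detector rhythm could add to the polymer's response or oppose it, so you might report switching that isn't there or overlook switching that is.

This is known from polarization cycling, where multiwire pixels can vary by about 0.07%, with row-dependent phase, probably through the readout. The variation masquerades as transmission in leaked beam and follows the wires into low Q. Whether your detector does it needs testing. Drop the beam-spot normalization and reduce the leak. Then run heavy water with the same lamp cycle, trigger, frames, geometry and beamstop, to comparable statistics. Unless its modulation is demonstrably negligible, subtract its time-dependent part from the polymer's at each Q.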